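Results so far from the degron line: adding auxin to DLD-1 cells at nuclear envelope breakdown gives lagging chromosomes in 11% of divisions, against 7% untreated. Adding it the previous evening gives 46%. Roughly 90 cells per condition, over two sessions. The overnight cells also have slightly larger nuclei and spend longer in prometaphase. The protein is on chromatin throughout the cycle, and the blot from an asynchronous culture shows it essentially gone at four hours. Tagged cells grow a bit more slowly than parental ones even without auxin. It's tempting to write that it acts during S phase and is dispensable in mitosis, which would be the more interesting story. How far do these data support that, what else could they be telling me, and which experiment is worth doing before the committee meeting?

They support neither claim yet. Overnight depletion clearly impairs segregation, but 11% versus 7% is about ten cells versus six, and anaphase probably arrives before the protein is gone.

The main possibilities are:

1. It acts in mitosis, and acute depletion is too slow.
2. It acts earlier, in S phase or G2.
3. Overnight cells inherit damage from a previous faulty division, which could explain their larger nuclei.

Before the meeting, I'd hold cells in G2 with 9 µM RO-3306, add auxin for the last four hours, then release into auxin and film. Confirm depletion, and include untreated and auxin-treated parental controls, since slow growth suggests the tagged line is already compromised. Aim for 150 divisions per condition across three sessions.

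High lagging implicates G2 or mitosis, whereas baseline lagging supports an earlier role. For now, write "prolonged depletion impairs segregation".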